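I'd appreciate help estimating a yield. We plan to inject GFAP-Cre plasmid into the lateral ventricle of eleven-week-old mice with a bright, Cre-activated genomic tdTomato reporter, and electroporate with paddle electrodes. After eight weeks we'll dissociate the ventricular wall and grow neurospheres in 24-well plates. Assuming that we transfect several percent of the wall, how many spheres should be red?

Most people would fear losing the plasmid over eight weeks, but your reporter stays on once recombined.

I would question the step from an overall transfection rate to the rate in one subpopulation. Coverage can have systematic holes, and whatever arises from them appears to have another origin. The TgHoxa3-Cre mouse supposedly marks two hindbrain segments, yet skips the rear of one, so neurons born there can be assigned the wrong birthplace.

Your skipped territory is the sphere-forming lineage. Expect a normal total yield with approximately no red spheres, which could wrongly suggest that spheres don't come from GFAP-expressing cells.

Adult ventricular electroporation predominantly labels the ependymal layer, probably because those cells face the DNA, and your promoter and long chase won't overcome that. You may see a few labelled neurons in vivo, and red clusters in culture, but the clusters stop at 5–10 cells and are nearly gone by day 28. For labelled spheres, give tamoxifen to GFAP-CreERT2 reporter mice. Start with about three, count only spheres above a predetermined size, and passage them before using that fraction to plan animal numbers.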